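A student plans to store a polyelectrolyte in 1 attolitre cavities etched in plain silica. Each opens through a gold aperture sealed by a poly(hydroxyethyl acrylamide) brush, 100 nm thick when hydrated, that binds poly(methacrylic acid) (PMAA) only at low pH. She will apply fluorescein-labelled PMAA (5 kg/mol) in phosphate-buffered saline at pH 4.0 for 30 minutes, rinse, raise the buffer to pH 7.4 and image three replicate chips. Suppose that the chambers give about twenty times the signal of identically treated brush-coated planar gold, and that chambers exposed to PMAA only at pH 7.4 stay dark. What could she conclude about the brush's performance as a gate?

I first picture the scale. One attolitre is equivalent to a cube 100 nm across, and a small polymer would diffuse out through an open aperture in far less than a second. Signal that survives rinsing and imaging therefore means that something is holding it. The planar sample shows how little the brush itself retains at pH 7.4.

Could the PMAA simply be stuck to the silica? The dark control doesn't settle that, because a closed brush would keep polymer away from the walls anyway. Some hydrogen bonding to silanols is possible at pH 4.0. But to explain the result, most of that polymer would have to stay attached at pH 7.4, where both PMAA and plain silica are negatively charged. There is no cationic coating to anchor it, and saline provides essentially no multivalent cations to bridge it. I would expect desorption, so wall binding is an unlikely explanation for the lasting signal.

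I also wonder about the optical comparison, since gold can quench fluorescein and apertures alter excitation and collection. That could shift the ratio, so I wouldn't translate twentyfold brightness into twentyfold concentration. However, quenching is strongest within roughly 10 nm of the metal, a small part of this brush, and the brush should release its PMAA at pH 7.4 in either geometry. Brighter residual polymer in the brush is therefore a poor explanation too.

I think she can reasonably conclude that the brush works as a pH-controlled gate. It passes PMAA at pH 4.0, when binding draws the polymer into the brush, and at pH 7.4 it blocks entry and retains the loaded polymer over the observation period. To extend this to storage lifetime and reversibility, she could follow the signal over time, then reopen the gate in polymer-free pH 4.0 buffer and return to pH 7.4 to image the loss.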